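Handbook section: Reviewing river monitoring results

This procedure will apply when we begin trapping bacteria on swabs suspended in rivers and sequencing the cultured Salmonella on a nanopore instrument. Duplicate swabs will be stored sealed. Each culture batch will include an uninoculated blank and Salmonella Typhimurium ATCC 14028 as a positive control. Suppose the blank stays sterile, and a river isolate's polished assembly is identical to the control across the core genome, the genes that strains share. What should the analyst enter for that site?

1. Enter "detected, source unresolved". Environmental isolates of this lineage with no known laboratory link often match stocks exactly, so identity on any sequencer cannot establish contamination.
2. Ask all handling laboratories whether they hold the strain and used it concurrently, and check upstream for livestock and laboratory waste. This identifies possible routes.
3. Strip contaminating DNA and compare genes of at least 300 base pairs with the reference. Engineered transposons suggest laboratory origin, while newly gained natural plasmids or prophages favour, but do not prove, time outside. Most genomes offer neither.
4. Have the sealed duplicate cultured by a laboratory without the strain, and sequence the growth. This is the key step, because rereading our isolate would reproduce any earlier contamination.

A trainee asks, "How much can I trust that second culture, and what if nothing grows?"

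Confirmed regrowth shows that the strain was really present, though not how it arrived, so investigate every route. A negative is weaker, since the duplicate could have missed it. If our control was handled alongside the original, suspect contamination and audit the batch. Otherwise keep the entry unresolved.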